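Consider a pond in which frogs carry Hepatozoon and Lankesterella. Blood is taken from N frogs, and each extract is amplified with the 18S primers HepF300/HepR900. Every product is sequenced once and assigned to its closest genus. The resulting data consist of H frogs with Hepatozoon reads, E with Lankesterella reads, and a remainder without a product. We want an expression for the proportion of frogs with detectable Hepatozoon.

Begin with how a read arises. A template with starting copy number C and efficiency e yields roughly C(1+e)^n copies after n exponential cycles. For two templates, the product ratio is therefore their starting ratio multiplied by [(1+e₁)/(1+e₂)]^n. An advantage compounds, and direct sequencing may show only the winner.

Despite their intended target, these primers favor eimeriorinids such as Lankesterella, even when those are sparse. Thus "Lankesterella alone" and "both parasites" can produce identical clean traces. Using H/N silently assumes that all E frogs belong to the first category.

Separating the categories requires another measurement. Test those E frogs by hemogregarine-specific PCR or melt-curve qPCR. Let R be the number confirmed positive, including any with gamonts on smears, and D the number negative on molecular retesting with no positive evidence. A negative smear alone resolves nothing. Then P = H + R and U = E − R − D, so detected prevalence runs from P/N to (P+U)/N. Missed light infections could put true prevalence higher.

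No correction factor can replace retesting, because the advantage is unmeasured and the evidence comes from few reptile infections. Check it for frog parasites using known mixtures.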